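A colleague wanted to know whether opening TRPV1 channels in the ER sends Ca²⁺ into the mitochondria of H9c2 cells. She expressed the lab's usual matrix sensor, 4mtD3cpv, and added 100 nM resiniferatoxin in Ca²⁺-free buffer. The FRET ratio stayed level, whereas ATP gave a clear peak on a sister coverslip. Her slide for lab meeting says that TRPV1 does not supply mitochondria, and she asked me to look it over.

The conclusion is premature. ATP releases Ca²⁺ in a burst, but a TRPV1 leak competes with SERCA reuptake and may barely lift the matrix above its resting 0.1 µM. With a Kd near 0.6 µM, 4mtD3cpv can report the burst and miss the leak.

She should repeat the experiment with mito-R-GECO1, whose Kd is about 0.14 µM. Sensitivity matters more here than having a ratio. Her dose may also be too low, so she should titrate up to 10 µM against an ER sensor.

Imaging every 5 seconds, she should record a baseline, add agonist for several minutes, and finish with 1 µM ionomycin to confirm that the probe responds. She can then compare each cell's (F − F₀)/F₀ with vehicle, taking F₀ as the background-subtracted baseline. Longer incubation would mislead her, because the rise becomes a fall by 30 minutes.

Evidence for this sensor choice is narrow, and alkalinization also brightens R-GECO1. She should therefore check matrix pH and confirm that TRPV1 knockdown reduces any response.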